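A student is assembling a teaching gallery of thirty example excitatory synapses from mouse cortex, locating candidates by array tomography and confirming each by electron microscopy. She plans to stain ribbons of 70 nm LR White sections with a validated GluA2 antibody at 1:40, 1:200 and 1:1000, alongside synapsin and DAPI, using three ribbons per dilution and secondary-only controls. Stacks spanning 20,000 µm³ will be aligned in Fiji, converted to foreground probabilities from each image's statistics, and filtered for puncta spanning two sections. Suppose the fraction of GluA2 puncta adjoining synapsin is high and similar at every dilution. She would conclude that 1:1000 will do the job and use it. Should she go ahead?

Between the tissue and the gallery, a synapse must bind enough antibody, stand out from background, appear in two sections and survive inspection by electron microscopy. Real synapses can be lost at each step, so the question is whether those losses matter for collecting thirty examples.

The fraction of GluA2 puncta adjoining synapsin indicates how trustworthy the detected puncta are, but says little about how many were missed. At 1:1000, weakly labelled synapses could disappear while that fraction stays high. Converting each image to probabilities from its own statistics could further conceal a fall in brightness, and the two-section filter will favour larger synapses. These effects would undermine a density estimate or a survey of receptor content.

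Here, however, the supply is ample. At a rough cortical density of one synapse per cubic micrometre, the volume holds on the order of 20,000 synapses, most of them excitatory. Detecting even one percent would leave well over a hundred candidates. A bias towards large, strongly labelled synapses is also acceptable for teaching, where clear examples are wanted.

False candidates are another possibility, since synapsin puncta are dense enough for some adjacency to occur by chance. The validated antibody, secondary-only controls and two-section requirement all limit this, and electron microscopy independently checks each final example. A false candidate therefore costs some time without entering the gallery. LR White can give modest membrane contrast, but vesicle clusters and postsynaptic densities are generally recognisable, and antibody dilution has little bearing on that.

She should go ahead as planned with 1:1000. The result would not establish equal sensitivity across dilutions, but her purpose does not require it, and the risk of failing to find thirty convincing excitatory synapses because of the dilution appears low.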